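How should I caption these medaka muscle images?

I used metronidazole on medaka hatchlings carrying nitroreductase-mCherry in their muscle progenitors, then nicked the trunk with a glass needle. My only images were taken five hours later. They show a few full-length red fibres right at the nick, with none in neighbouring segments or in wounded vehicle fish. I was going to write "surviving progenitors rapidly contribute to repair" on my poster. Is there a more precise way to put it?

Best answer: Those images show neither survival nor repair. Write "probably injured fibres that took up mCherry from ablated cells; earlier labelling cannot be excluded." Such labelling requires ablation plus injury, which would explain your clean controls. The explanation is inferred from zebrafish, so test it in medaka. Image the same fibres before wounding, hours afterwards and daily for about three days. Exclude and report any that were already red or that redden early and fade. Count only later, lasting label as candidate repair, using vehicle fish to set the timing.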